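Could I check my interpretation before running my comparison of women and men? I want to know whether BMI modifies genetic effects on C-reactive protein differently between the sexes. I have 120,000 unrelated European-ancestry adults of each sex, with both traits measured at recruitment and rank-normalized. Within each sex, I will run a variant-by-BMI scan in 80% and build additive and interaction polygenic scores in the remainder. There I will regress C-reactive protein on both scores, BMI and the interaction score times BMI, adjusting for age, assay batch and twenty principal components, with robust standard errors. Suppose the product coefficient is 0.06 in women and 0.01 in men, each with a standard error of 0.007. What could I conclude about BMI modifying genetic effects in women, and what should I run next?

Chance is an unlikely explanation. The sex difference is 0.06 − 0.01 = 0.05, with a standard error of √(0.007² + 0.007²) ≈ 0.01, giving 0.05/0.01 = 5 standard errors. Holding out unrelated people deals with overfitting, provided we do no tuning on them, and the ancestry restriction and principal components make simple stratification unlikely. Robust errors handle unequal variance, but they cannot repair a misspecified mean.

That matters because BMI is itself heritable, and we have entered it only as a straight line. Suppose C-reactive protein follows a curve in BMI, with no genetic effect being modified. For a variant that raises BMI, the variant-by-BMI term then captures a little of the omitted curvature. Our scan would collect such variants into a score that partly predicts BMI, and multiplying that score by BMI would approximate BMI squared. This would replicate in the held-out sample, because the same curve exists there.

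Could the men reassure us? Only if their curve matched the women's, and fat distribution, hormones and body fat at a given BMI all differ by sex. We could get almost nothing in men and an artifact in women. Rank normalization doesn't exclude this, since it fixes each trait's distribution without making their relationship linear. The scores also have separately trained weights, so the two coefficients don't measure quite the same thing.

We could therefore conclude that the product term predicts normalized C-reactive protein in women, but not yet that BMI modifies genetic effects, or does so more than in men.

Is curvature the only thing measured BMI could bring into that product? It could also bring the outcome. We chose BMI as the modifier, but simultaneous measurements give us no ordering. If some variants affect BMI more strongly when C-reactive protein is high, BMI holds a genotype-by-protein component. Multiplying by those genotypes again gives a squared genetic term times the very protein level we are predicting. Both the scan and the holdout would reward that, even with a spline.

Inherited genotypes cannot respond to inflammation, which suggests the remedy. Separately in women and men, we should build an additive BMI score from the training data and use it in place of BMI in the held-out product. Measured BMI stays as a flexible main effect alongside the scores. We should then exchange the two traits, rebuild the scores and test the opposite direction, allowing for multiple testing.

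Evidence in just one direction would favour it, provided both exposure scores predict well enough to give a fair test. We can be confident that the present 0.06 cannot settle direction, but losing the signal with a weak BMI score would not prove it an artifact.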